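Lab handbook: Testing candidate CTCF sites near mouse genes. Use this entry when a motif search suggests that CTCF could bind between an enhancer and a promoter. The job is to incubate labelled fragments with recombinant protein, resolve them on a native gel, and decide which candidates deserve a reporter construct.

Using just the DNA-binding domain is customary, but can lose sites. With Drosophila CTCF fused to GST, the 11 fingers overlook some Bithorax complex sites bound by an equal mass of intact protein. Mouse CTCF may or may not behave likewise.

1. Screen with full-length protein to cover that possibility.
2. Include tag-only, unrelated-probe and known-site controls to check specificity and activity.
3. Repeat fingers-only negatives with full-length protein, because they settle nothing.
4. Assess cellular occupancy by chromatin immunoprecipitation, since shifts demonstrate binding in vitro.
5. Build reporters from the fragments that shift specifically.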